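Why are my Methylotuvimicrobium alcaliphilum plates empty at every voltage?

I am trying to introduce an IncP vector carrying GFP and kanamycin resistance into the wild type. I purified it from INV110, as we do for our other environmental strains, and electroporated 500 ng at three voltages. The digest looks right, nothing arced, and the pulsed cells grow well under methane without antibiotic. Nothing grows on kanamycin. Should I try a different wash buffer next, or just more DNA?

Remake the plasmid in a Dam⁺ Dcm⁺ strain, such as TOP10 or DH10B, before changing anything else. INV110 lacks both methylases. That helps with recipients that attack methylated DNA, but it can abolish transformation of M. alcaliphilum, perhaps because unmarked sites get cut. A new buffer or a larger dose will not supply the missing marks. Don't substitute BL21, since it naturally lacks Dcm.

Next, run three cuvettes containing the fresh GFP plasmid, a known replicating vector from the same host, and no DNA. If only the known vector works, investigate your construct or its preparation. The host advice rests on limited evidence, and you can check it by adding a fourth cuvette with an equal mass of your old prep.

Once you have PCR-positive colonies, tune the buffer, voltage and recovery, starting with overnight recovery without antibiotic. Score each condition as colonies / (micrograms × fraction plated).

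If yields remain poor, consider a strain cured of the native plasmid, which may obstruct IncP vectors even when you deliver them by conjugation.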